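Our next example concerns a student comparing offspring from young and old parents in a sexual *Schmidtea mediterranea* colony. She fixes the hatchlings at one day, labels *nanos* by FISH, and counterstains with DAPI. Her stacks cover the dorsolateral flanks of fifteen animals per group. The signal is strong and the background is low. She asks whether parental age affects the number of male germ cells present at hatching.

Most people would simply count the *nanos*-positive cells in each animal and compare the groups. Before we agree, recall when that goes wrong. In the ventral region beside a hatchling's brain, more than half of the cells expressing *nanos* lack *piwi-1* and are probably somatic. Female counts made there come out roughly 2.5 times too large. They require both probes, and *klf4l* is no replacement because it overlooks close to half of the female germ cells.

Now look at where she imaged. Her stacks are dorsolateral, in the territory of the future testes. At this age, essentially every *nanos*-positive cell there also expresses *piwi-1*, so a second probe would be expected to select the very same cells. The simple count is right.

She should code the files to hide the groups, work through each stack, and count every nucleus surrounded by *nanos* signal once. Then she should compare totals per animal, allowing for siblings that share parents, and report the difference with a confidence interval. She needs neither a correction factor nor another round of staining.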